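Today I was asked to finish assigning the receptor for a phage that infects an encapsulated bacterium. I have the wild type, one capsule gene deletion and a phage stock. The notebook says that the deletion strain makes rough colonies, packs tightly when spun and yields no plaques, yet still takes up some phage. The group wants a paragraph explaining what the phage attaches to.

What do I actually know about this mutant's surface? Its colonies and pellets tell me that most capsule has gone. They would look the same if some high-molecular-weight polysaccharide remained, which can happen even in ΔwcaJ. Such a strain may soak up most of the phage in an hour while another rough strain takes up next to nothing. My answer could depend on which gene happened to be deleted.

First, then, I need at least one different capsule mutant, plus a spontaneous rough, resistant isolate if we have one.

Second, I need to see what each strain retains. I will extract about 10⁹ CFU of each, including the wild type, with hot phenol and water. After removing protein and nucleic acid, I will ethanol-precipitate, spin out lipopolysaccharide (LPS) in the ultracentrifuge and dialyse. Alcian blue staining after 12% SDS-PAGE will show the size distribution, and a separate silver stain will show LPS. Total sugar would not do, since rising LPS can mask falling capsule.

Third, I will match cell densities and follow adsorption for 60 minutes, including a 10-minute sample. The percentage bound is 100 × (1 − free titre / time-matched cell-free titre). Wild-type sampling must end before progeny emerge. I will record spots apart from plaques, as haze might be enzyme activity alone.

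Fourth, I will lay the curves beside the gel. If only mutants with large polymer keep binding, I favour residual polysaccharide. If one barely binds despite retaining LPS and candidate proteins, those alone are probably insufficient. If binding continues without detectable polymer, I will test another receptor with double mutants.

Finally, I will complement, measure neighbouring gene expression and identify any polymer with antiserum, because the dye is not capsule-specific. The evidence behind my worry is thin and other groups' findings vary, so I need to test it in our strain. Until then, my paragraph will say that residual capsular material has not been excluded.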